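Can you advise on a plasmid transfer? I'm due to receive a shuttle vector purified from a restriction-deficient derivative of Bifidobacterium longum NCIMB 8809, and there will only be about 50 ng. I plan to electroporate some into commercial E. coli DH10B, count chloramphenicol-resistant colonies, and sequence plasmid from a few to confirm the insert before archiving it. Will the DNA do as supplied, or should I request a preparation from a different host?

It will do as supplied. The host that a plasmid comes from matters when the receiving cells can restrict it, as wild-type bifidobacteria often can. Plasmid from this same donor transforms B. longum DSM 20219 worse than unmethylated DNA does. For a bifidobacterial recipient, you would therefore use its own restriction-deficient derivative, or else start with unmethylated plasmid and compare before adopting another donor.

Your recipient is DH10B. It lacks EcoKI restriction and the McrA, McrBC and Mrr systems that attack methylated DNA, which is why it is routinely used to recover DNA from other organisms. Commercial cells are also competent enough that a few nanograms will be plenty for the handful of colonies you need. A second preparation or a comparison of sources would gain you nothing.

Electroporate 1–5 ng of the plasmid, in water or low-salt buffer, at the supplier's settings. Recover in SOC for an hour at 37°C and plate on the chloramphenicol concentration recommended for the vector in E. coli. Miniprep three colonies, sequence them, and freeze a correct clone.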